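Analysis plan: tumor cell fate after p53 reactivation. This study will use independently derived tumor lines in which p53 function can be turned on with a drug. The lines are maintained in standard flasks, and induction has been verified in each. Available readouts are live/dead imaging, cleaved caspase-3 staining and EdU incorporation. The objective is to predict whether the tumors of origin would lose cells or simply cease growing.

The primary analysis will use colonies embedded in Matrigel, because monolayers can show arrest alone even when p53 kills cells in the tumor. At 72 hours, we will calculate dead / (live + dead) through intact gels. An apoptosis call will require increases over vehicle in both this fraction and cleaved caspase-3. EdU will measure arrest. Because evidence for a format effect is narrow and inconsistent between laboratories, we will test it with parallel monolayers and their own vehicle controls. Both formats will be reported, and survival on plastic alone will not establish "arrest only."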